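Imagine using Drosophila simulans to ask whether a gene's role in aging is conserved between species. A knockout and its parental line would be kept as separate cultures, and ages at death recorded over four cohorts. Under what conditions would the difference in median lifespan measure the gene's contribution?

Let H be the healthy parental median and G the knockout's effect. Let P and K be the days lost to any infection in the parental and knockout cultures. Then:

Observed difference = (H + G − K) − (H − P) = G + P − K.

The difference equals G only when the losses match. Backcrossing does not match microbes, and extra cohorts just estimate the same sum more precisely.

Such false advantages occur in D. melanogaster, probably through Nora virus, though another microbe may be responsible. Embryo bleaching restores lifespan in Nora-positive stocks of that species. In D. simulans, treat unequal losses as a risk to check.

Screen both cultures by RT-qPCR after more than three weeks of aging, and compare parental survival with another simulans wild type. If either is positive or the parent dies unusually early, try bleaching embryos of both in 3% bleach for 3 minutes, with two 1-minute distilled water rinses. Check hatching, retest descendants, and measure survival beside untreated cultures. Proceed to genetic rescue only if the cleaned knockout keeps its lead.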